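Dear Mira,

A protein chemist naturally assumes that peptide released by bacteria will show up when the acidified culture liquid goes through chromatography. Yet with leaky E. coli in stirred reactors, nearly all of it can be missed, probably because it sits in membrane vesicles. Heating the liquid in detergent reveals it on a gel.

Serologists meet something similar. A hepatitis E mutant expected to be naked can leave certain cells wrapped in membrane. Antibodies cannot touch its protein shell, so positive sera test negative until the wrapping is removed. Both assays report only on what they can reach.

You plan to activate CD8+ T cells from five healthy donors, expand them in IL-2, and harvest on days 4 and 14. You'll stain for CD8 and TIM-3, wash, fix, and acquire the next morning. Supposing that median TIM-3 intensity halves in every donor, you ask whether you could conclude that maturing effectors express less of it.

Your antibody meets the cells while their membranes are whole, so internal TIM-3 is as inaccessible as that viral shell. And late effectors do hold much of theirs inside: between these days, the surface amount can drop while the total climbs. You could claim reduced surface display, but "less expression" might be backwards.

Unlike the chemist's failed reading, your surface reading is useful, since it shows what ligands can bind. Keep it, and measure the total beside it. Surface-stain two aliquots, fix both in 2% paraformaldehyde for 15 minutes, try five minutes in 0.1% Triton, and restain only one. Subtract matched backgrounds and report the two trends separately. This paired stain needs validating, so please save whole-cell lysate at both harvests and blot it for TIM-3.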